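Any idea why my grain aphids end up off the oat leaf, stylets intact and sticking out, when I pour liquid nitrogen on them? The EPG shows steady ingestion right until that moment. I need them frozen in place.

Most likely, the pour is pulling them out before they freeze. An aphid that withdraws by itself normally ends up with its stylets back inside the labium, so intact, protruding stylets after uninterrupted ingestion point to a sudden tug. Liquid nitrogen boils on contact and forms an insulating gas layer, giving the stream and vapour time to push the aphid, whip the wire or flick the leaf while the tissue is still soft.

I would first pour onto the opposite face, so that the leaf shields the insect. Before recording, tape the oat blade across a window in a thin, rigid plastic support. Leave a generous curve of slack in the wire. Let the aphid grip, then gently turn the leaf so that it hangs underneath. When you see the waveform you want, pour from above. Stylets may stay in place in only one attempt in two or three, so check your yield on oat and freeze extras.

The next suspect is the tether pulling as the leaf bends, or as you lift the frozen sample. Mount the electrode on the leaf support so that they turn together, and cut the wire close to the aphid with precooled scissors before moving the frozen leaf.

To tell these apart, freeze five wired and five unwired feeding aphids with your current method, filming in slow motion on a phone. If both groups come off, blame the stream or leaf movement. If only wired ones do, it is the tether. If they stay put until you pick up the leaf, it is handling.

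Should pouring from behind fail, arrange the leaf inside a small foam cup and pour down the wall, so that the nitrogen covers leaf and aphid within a second or two. Keep them covered until the vigorous boiling stops. Or press a copper block cooled in liquid nitrogen against the back of the supported leaf, which freezes the tissue around the stylets without a blast, then immerse it. Stylectomy is the last resort if you only need the stylets in place.

Afterwards, transfer samples with cold forceps into substitution medium already at −80 °C, and handle only the leaf, since frozen aphids snap off very easily. Check bare leaves under a stereomicroscope, as the stylets often stay embedded.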